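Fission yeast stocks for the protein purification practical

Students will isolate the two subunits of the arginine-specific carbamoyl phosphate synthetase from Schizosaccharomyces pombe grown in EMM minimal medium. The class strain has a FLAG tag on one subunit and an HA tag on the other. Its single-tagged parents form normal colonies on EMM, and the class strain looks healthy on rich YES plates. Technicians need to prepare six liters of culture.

Test the class strain itself without arginine before preparing the large batch. In budding yeast, separately tolerated C-terminal tags on Arg2 and Arg5,6 can jointly block growth without arginine, even though cleavage should leave Arg2's binding partner untagged. Known contacts therefore cannot clear a pair. Whether ours is affected needs checking.

1. Gather untagged, single-tagged and double-tagged cells in each class background, because tolerance can vary with genotype.
2. Wash away residual nutrients, then spot tenfold dilutions from OD 0.5 on YES, EMM, and EMM with 1 mM arginine. An arginine-rescued failure of only the double-tagged strain implicates the pair.
3. If rescue takes a full amino acid mixture, identify the requirements by single omissions and confirm that they suffice together.
4. Count doublings in liquid EMM as log2(final OD / starting OD), then redilute. Reserves alone might allow one or two.
5. Confirm any defect in independent isolates, then change a tag and retest, or issue single-tagged strains. Supplementation restores biomass without repairing the enzyme.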